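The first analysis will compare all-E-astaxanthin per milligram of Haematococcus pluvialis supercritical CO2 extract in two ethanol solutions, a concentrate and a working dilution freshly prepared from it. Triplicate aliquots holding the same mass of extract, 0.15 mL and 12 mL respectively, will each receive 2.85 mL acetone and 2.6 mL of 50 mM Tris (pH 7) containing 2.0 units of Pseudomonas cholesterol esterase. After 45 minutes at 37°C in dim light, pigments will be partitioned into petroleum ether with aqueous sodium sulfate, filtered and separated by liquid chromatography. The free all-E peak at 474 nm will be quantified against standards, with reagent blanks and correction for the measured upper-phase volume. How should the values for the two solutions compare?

Both aliquots contain the same astaxanthin, but most is esterified and joins the free peak only after hydrolysis. Agreement therefore depends on the esterase tolerating the ethanol carried in. The concentrate contributes 0.15 mL to 5.6 mL, under 3%, which should matter little. The dilution contributes 12 mL to about 17.5 mL, roughly 69%, bringing total organic solvent to about 85% and diluting the enzyme threefold. Under those conditions the esterase is likely to be largely inactivated or precipitated. Uncleaved esters will elute later and go uncounted. The ethanol may also hold some free pigment in the lower phase, and neither blanks nor the volume correction will recover these losses.

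For a fair comparison, the 12 mL aliquots must first be evaporated under nitrogen in dim light and redissolved in 0.15 mL ethanol plus the acetone. As written, the working dilution should give a much lower value per milligram than the concentrate, despite identical true contents.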